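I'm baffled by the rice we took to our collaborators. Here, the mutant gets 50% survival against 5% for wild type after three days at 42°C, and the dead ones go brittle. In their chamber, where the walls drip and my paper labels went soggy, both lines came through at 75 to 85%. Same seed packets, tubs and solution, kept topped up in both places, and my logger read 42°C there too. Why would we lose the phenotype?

Humidity is almost certainly the difference. Dripping walls and soggy labels mean nearly saturated air, while brittle plants suggest that your chamber kills largely by drying. At 42°C, the vapour pressure deficit is about 5 kPa at 40% relative humidity but only 0.4 kPa at 95%, and leaves can lose water faster than roots supply it even in full tubs. Your mutant may therefore be better at conserving or supplying water, an advantage that shrinks in wet air. Humid air also limits evaporative cooling, so their plants probably survived with leaves at least as hot as yours.

Lower light or gentler airflow there could add to the effect. A shorter effective exposure is less likely given your logger reading, but check the full trace, including nights, and the solution temperature.

Here is what I would do next.

1. Log humidity and measure light at canopy height in both chambers, and compare leaf temperatures with a fine thermocouple or infrared thermometer.

2. In your own chamber, run both lines at 42°C, either open or under a clear cover holding humidity near saturation. Put a shaded logger inside, as covers trap heat. Use at least three tubs per condition, with about 20 seedlings of each line sharing every tub, and score regrowth after 7 to 14 days of recovery. If covering rescues the wild type, you have your explanation.

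3. Ask your collaborators to match your measured humidity. If they cannot control it, have them turn off any humidifier, remove standing water, cover exposed solution and open the fresh air vent, or use a drier incubator.

4. Compare stomatal conductance and density, and the weight loss of detached leaves over two or three hours. Slower loss in the mutant would point towards stomata or cuticle. Also follow leaf relative water content for at least 36 hours of heating, since the lines may take a day to separate.

With survival at 75 to 85%, their treatment could also be too mild to reveal a true difference in heat tolerance. Try four, five and seven days in humid air, or 45°C for one to three days. If the lines die together there, the mutant's advantage is probably mostly water retention, which is a useful clue to what the gene does. If it keeps an edge, it may have additional protection, such as faster heat shock protein induction, best checked within the first half hour of heating.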